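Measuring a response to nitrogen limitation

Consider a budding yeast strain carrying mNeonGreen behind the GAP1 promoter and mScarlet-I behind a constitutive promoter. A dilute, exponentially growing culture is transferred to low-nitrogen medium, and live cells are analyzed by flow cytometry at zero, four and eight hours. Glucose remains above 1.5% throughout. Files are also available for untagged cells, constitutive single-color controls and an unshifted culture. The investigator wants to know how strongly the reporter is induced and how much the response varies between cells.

Divide each cell's green fluorescence by its red fluorescence, as is usual for a two-color reporter. The reference corrects for much of the variation in size and general expression capacity.

This ratio becomes misleading when glucose is removed or exhausted. Some cells then acidify strongly, and their mNeonGreen dims while their mScarlet-I stays bright, creating a second population without any change in promoter activity. Such experiments call for a red reporter divided by forward scatter. Here, however, glucose is plentiful at every sampling time, so the cells have fuel to maintain their internal pH. Nitrogen limitation alone is not expected to create a distinct acidic group within eight hours.

The analysis has six steps.

1. Remove debris, doublets and budding cells, using consistent scatter and pulse-shape criteria.
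2. Subtract the background measured in untagged cells, and correct spillover with the single-color controls.
3. For cells with a reference signal clearly above background, calculate R = corrected green / corrected red.
4. Inspect the constitutive controls over time. Nutrient limitation can alter general expression, and a falling reference would raise R by itself.
5. Calculate fold induction as the median R of each shifted sample divided by the median R of the unshifted culture at the same time. If the unshifted green signal is near background, report R directly, because the fold change will be unstable.
6. Plot the distribution of R, and report its interquartile range alongside the median.

Provided that the controls each remain a single peak, interpret a broad or divided distribution as variation in reporter expression. There is no reason to rebuild the strain, and replacing the red reference with forward scatter would discard information about expression capacity that size cannot supply. Reconsider the choice if the experiment is extended substantially, particularly if the culture could consume all its glucose.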